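Microbiologists tend to assume that reporter enzyme activity tracks the promoter driving it. With oxidants, this can fail. β-galactosidase reports too little induction, by a different margin for each agent, probably because the oxidants harm the enzyme or its manufacture.

Polymer chemists face a related difficulty when they infer DNA packaging from the dimming of ethidium. Certain polymers reduce the dye's glow even in DNA-free buffer, making the DNA seem less accessible than it is. In both assays, an effect on the gauge is credited to the process being gauged.

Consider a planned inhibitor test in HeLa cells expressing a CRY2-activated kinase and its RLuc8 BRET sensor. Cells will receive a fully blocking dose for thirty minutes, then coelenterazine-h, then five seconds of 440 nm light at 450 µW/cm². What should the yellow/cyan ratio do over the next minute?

The light stands where the oxidant and polymer stood, and the luciferase is the gauge. The direction of error is peculiar to this system: light near 440 nm suppresses RLuc8/coelenterazine-h emission, lowering cyan and raising the ratio until it recovers, within about two minutes. Expect a rise despite complete inhibition, which could be misread as drug-resistant signaling.

To test the inhibitor fairly, activate CRY2 away from its absorption peak. One 100 ms pulse of narrow-band 490 nm light, at around 55 µW/cm², can trigger signaling without disturbing the sensor. Verify recruitment with a red tag, and check that identically pulsed cells with substrate but no CRY2 show no change in ratio.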